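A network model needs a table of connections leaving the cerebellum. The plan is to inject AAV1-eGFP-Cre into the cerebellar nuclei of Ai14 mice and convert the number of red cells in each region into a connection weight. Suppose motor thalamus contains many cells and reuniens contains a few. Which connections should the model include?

Include motor thalamus, and hold reuniens as unresolved. The reason follows from how cells turn red.

Assume, for simplicity, that each labeled cell traces back to one infected source. A region's count is then N = C + P + O, where C originates in the cerebellar nuclei, P in directly infected parabrachial neurons, and O elsewhere.

Using N as a cerebellar weight requires P and O to be negligible. A contained spot cannot establish this, because these injections tend to infect some parabrachial neurons anyway, and very little Cre activates the reporter.

Reuniens receives parabrachial input, so N can be positive there even if C is zero. Averaging across mice does not remove P, which can recur with each injection. Inspect the whole ipsilateral parabrachial nucleus and its targets for signs of spread, but red cells there cannot measure P, since cerebellar input also labels them.

Showing that C exceeds zero therefore takes independent evidence. Conventional tracing already supplies it for motor thalamus. Enter that connection now, and add reuniens only after retrograde tracing confirms it.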